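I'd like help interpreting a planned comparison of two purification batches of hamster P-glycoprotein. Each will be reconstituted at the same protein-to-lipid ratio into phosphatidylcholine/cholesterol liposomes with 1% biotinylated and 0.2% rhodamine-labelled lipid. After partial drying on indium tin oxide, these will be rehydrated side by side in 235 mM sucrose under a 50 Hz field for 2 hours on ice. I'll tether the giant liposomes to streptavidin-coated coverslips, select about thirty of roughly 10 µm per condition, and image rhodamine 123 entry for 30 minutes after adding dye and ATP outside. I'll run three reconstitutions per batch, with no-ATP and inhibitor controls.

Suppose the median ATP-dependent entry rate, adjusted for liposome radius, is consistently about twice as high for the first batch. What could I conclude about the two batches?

I'll start with what the measurement contains. Subtracting the no-ATP rate removes passive entry, inhibitor sensitivity ties the remainder to P-glycoprotein, and adjusting for radius gives transport per unit membrane area. That depends on how many working pumps face their ATP sites outward and how fast each runs.

I wonder first about nested bilayers. ATP reaches only the outermost membrane, so inner ones could delay dye reaching the lumen and make good protein look inactive. But to halve a median, they would have to affect a large share of one batch's vesicles in all three reconstitutions. Electroformation gives mostly unilamellar vesicles, and both batches get the same lipids and treatment side by side. The rhodamine lipid also reveals internal membranes and unusually bright rims during selection. I'd expect a few slow outliers in both groups, with little effect on the ratio.

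Next I wonder whether equal protein input means equal numbers of working pumps. One batch could contain more aggregated protein, insert less efficiently or survive drying less well, and the lipid label would not show that. Such differences could plausibly reach twofold. With matched handling and a repeatable result, though, they would be real properties of the preparations. They limit my explanation of the difference while leaving the comparison intact.

I would therefore conclude that the first batch delivers about twice the ATP-dependent rhodamine 123 transport per amount of protein put into this reconstitution, and is the more active preparation for this assay. I couldn't say that each molecule pumps twice as fast, since twice as many functional, correctly oriented pumps would look the same. If that distinction matters, I'd measure incorporated protein and its orientation in the giant liposomes, alongside drug-stimulated ATPase activity before and after drying.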